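Two bands on a PCR gel are enough to get a Listeria isolate recorded as serotype 1/2b. Yet certain strains of other serotypes produce the same pair, having lost or acquired marker genes. Repeating the PCR repeats the mistake, whereas serology or genome comparison exposes it.

A cell sorter can be equally reassuring. A two-marker rule that collects glial progenitors from spinal cord collects mainly neurons from embryonic rat dorsal forebrain. Purity looks excellent by those two markers, until someone adds a neuronal stain.

In each case a selection rule admits strangers when applied to new material, and only an unrelated identifier reveals them.

**Exercise**

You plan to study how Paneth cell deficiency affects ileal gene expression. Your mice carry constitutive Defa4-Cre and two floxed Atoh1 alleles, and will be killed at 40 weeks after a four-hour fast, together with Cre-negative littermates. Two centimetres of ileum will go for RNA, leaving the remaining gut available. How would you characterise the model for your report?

**Solution**

The selection rule is Defa4-Cre, and the new material is older intestine. Genotyping and a Paneth stain would resemble rerunning the gel, since both could pass while other lineages were missing. Lost mucin and hormone transcripts would then be misread as responses to Paneth deficiency.

Although useful for Paneth ablation at 6–10 weeks, this cross later loses small intestinal secretory cells generally, while colonic specification survives. The reason is unproven and the evidence slight, so establish what is missing at 40 weeks.

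Stain for lysozyme (Paneth), MUC2 (goblet), chromogranin A (enteroendocrine) and DCLK1 (tuft cells, which may persist). Use the same mouse's colon as a positive control for the last three. Count per crypt-villus unit against littermates. If the loss is broad, report it as such, and use validated young mice for claims about Paneth cells.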